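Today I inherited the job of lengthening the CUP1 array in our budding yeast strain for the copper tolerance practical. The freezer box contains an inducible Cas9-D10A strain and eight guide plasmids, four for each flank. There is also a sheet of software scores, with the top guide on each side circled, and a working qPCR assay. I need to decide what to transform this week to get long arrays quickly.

If I rushed ahead with the circled pair, I could mistake poor expansion for a limit of the array. Software scores predict expansion badly, and even two truly strong nicks can underperform their sum or fail.

I need unequal strengths, measured at this locus. I will first induce each guide alone and calculate copies gained per generation, counting generations as the sum of log2(final density / initial density) over passages. Then I will match the strongest with an opposite-side guide running at a third to half its rate. I will also try a feeble partner, because almost no solo activity can conceal a large boost in combination.

The pairs, singles and no-guide control each need three cultures, induced for about three days. Dividing a pair's rate by its summed solo rates will describe synergy, but I will choose on absolute gain. If a pair stalls, I will weaken one side.

The evidence is thin and the best ratio unknown, so I should compare several partners. I will finish with long reads and copper plates.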